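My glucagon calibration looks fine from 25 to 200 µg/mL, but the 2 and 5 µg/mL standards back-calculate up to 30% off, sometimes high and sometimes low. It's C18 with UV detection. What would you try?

I'd first refit your existing data with 1/x or 1/x² weighting. In an unweighted fit, small errors in the top standards shift the intercept enough to throw the bottom ones either way.

Then inject the 2 µg/mL standard six times from one vial, and compare that with six separate preparations.

- If both sets of raw areas are tight, weighting or a separate low-range curve should solve it.
- If the preparations disagree or areas fall with time, suspect adsorption. Use low-binding tubes and polypropylene vials, and try 20% acetonitrile with 0.1% TFA as diluent, no stronger than your starting mobile phase. Prepare standards fresh from an intermediate stock, pipetting at least 20 µL.
- If the same vial scatters randomly, check integration and signal-to-noise, which should be at least 10. Use 214 nm and a larger injection if the peak is weak.

Also run a blank after the 200 µg/mL standard, since just 0.3% carryover adds 30% to your lowest point. If there is a peak, use a needle wash of about 50% acetonitrile with 0.1% TFA and extend the column wash.

If 2 µg/mL still misses your tolerance, commonly 20% at the quantification limit, start the reportable range at the lowest level that passes.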